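Anyone mapping chromosome contacts would assume that a tissue slice digestible by one enzyme is digestible by another. Yet thick fixed slices that yield to micrococcal nuclease resist the larger MboI, possibly because it moves less freely through them.

Worm feeding has a similar trap. A free fatty acid can fail to rescue deficient animals when its methyl ester succeeds, perhaps through better uptake. I take from both that "nothing happened" may mean "nothing arrived".

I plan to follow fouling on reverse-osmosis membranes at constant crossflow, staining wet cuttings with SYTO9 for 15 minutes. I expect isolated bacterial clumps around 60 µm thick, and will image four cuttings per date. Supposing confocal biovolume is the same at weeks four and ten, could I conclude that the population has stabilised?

My dye faces a journey like the enzyme's or the lipid's, with the clump in its way. New cells accumulating inside might add no signal, and I would mistake continued fouling for stability.

On drinking-water pipes, even thin films with 10% coverage can stain as shells, probably for this reason, hiding four- to tenfold increases in cells. For membranes it is only a suspicion, but flat biovolume alone would be inconclusive.

I want the clumps intact, so I'll section them optically, looking for unlit centres in XZ and YZ. I'll also detach cells from half of each cutting for counts and intracellular ATP. If those rise while clumps look hollow, I'll report growth.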